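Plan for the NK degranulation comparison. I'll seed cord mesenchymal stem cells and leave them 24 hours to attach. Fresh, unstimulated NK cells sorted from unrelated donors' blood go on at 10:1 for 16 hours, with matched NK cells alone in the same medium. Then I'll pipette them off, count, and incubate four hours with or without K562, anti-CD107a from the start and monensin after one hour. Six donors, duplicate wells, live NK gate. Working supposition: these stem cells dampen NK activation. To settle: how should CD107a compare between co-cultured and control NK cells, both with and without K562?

Let's ride along with one NK cell. It arrives from blood in a resting state and settles onto a stranger's stem cells. Might it kill them? They do carry activating ligands, and NK cells primed with IL-2 or IL-15 can lyse them efficiently. Ours is unprimed, though, and resting NK cells kill these cells poorly. To confound our result, killing would have to strip much of the layer or exhaust a substantial share of the NK cells, which outnumber the targets ten to one. That is unlikely, and a glance at the monolayer after harvest will confirm it.

Over the next 16 hours, our cell experiences contact signals and mediators such as prostaglandin E2, while its control twin spends the same time in the same medium. Both may lose a little responsiveness without cytokines, but overnight-rested NK cells still respond to K562.

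Then we pipette it away, count it and give it targets. Could it recover before we measure? The fastest signalling effects may fade, but changes in activating receptors and responsiveness built up overnight generally take many hours to reverse, while much of the degranulation happens in the first hour or two. With prompt handling, we should lose some of the effect at most. The antibody captures CD107a as it surfaces, and monensin protects the internalised label. Any granules released during co-culture largely go unrecorded because the antibody was absent then.

So with K562, we expect a lower CD107a-positive fraction in co-cultured NK cells than in their matched controls, with partial suppression that varies by donor. Without K562, both should sit near background, roughly a few per cent or less, with little difference because there is little to suppress. We should report both conditions and compare the K562-induced increase within each donor. The plan is sound as written.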